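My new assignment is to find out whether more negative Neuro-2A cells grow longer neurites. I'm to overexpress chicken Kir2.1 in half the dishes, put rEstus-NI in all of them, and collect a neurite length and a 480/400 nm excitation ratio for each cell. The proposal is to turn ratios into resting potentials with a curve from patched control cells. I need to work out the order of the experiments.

The calibration has to be tested first. Chicken Kir2.1 suppresses rEstus-NI strongly in HEK293T cells and interferes in Neuro-2A too. I should expect a smaller response and a more positive midpoint, so the control curve would misread the very cells I care about. Kir2.1 also distorts this sensor's excitation ratio, so ratioing won't rescue me.

First, I'll transfect Neuro-2A cells with sensor plus channel, and with the same amount of sensor plus filler plasmid.

Second, I'll clamp several cells from each group between −120 and +80 mV, imaging at both wavelengths. I'll confirm Kir2.1 current in the co-transfected cells and include strong expressers. Losses vary widely, and a few mildly affected cells could falsely reassure me.

Third, I'll compare response size, midpoint and scatter. If all three match, the original design stands.

Fourth, if they differ, I'll test the nonconducting V302M mutant, checking the residue numbering in my construct. The known interference needs no current. If distortion disappears, I'll examine my clamp quality and whether the mutant is expressed. If it persists, I'll replace the sensor or channel. Neither outcome tells me whether the proteins bind.

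Fifth, I'll choose the replacement. rEstus2s-A79W is nearly immune to mouse Kir2.1 in HEK293T cells, but with a chicken channel in Neuro-2A it is only a candidate. Since I just need hyperpolarization, I could also try chicken Kir2.2, rat Kir1.1 or human TASK3, starting at 0.5 µg each of sensor and channel DNA per 35-mm dish. In HEK293T cells they cost rEstus-NI about a tenth of its response or less. How well they set resting potential is unsettled, so I'd measure that electrically.

Finally, I'll repeat the clamp comparison on the new pair. Calibrating at matched Kir2.1 expression is a last resort, with unproven benefit and the scatter left in. I'll start measuring neurites with the first pair that both passes and hyperpolarizes the cells.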